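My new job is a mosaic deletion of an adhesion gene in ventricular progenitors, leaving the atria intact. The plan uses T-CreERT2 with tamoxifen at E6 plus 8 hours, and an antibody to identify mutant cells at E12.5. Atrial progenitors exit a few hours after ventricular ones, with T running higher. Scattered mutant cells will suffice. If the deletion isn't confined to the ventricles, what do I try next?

I needn't fret about a reporter misrepresenting deletion, since the antibody reads the protein itself.

What bothers me is that I'm using a clock to separate populations of unequal sensitivity. A waning signal can still do more in well-supplied cells than it did at full strength in poorly supplied ones.

Here the drug lasts a day or more, and the atrial progenitors have more Cre. With a reporter, they recombine about three times as completely, probably for that reason. My allele may differ, but I'd suspect the heaviest deletion in the very tissue I want intact. Retreating to E5 would pair leftover drug with weak Cre, giving few recombined cells and no established selectivity.

So driver strength counts along with timing, and I can't rely on clearance. I'll move to Foxa2-CreERT2, which the atrial lineage lacks, and dose at E6 plus 21 hours. Reporter coverage is only about a tenth of the ventricle, which suits a mosaic. I'll stain E12.5 atria to confirm that they keep the protein, and check for deletion in outflow tract, endoderm and axial mesoderm.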